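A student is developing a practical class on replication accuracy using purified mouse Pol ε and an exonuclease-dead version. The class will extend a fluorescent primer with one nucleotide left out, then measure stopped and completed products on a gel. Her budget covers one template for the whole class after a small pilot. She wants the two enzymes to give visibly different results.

Question 1. Which test bases are the best candidates, and why?

Answer. She should favour a single A, G or T, with its complementary dNTP withheld. C is risky because wild-type human Pol ε, lacking dGTP but given the others at 200 µM, bypasses it about as efficiently as exonuclease-dead enzyme, predominantly inserting A. Similar behaviour in mouse would produce matching lanes despite working proofreading.

Question 2. How should she run and score the reactions?

Answer. She should equalise polymerase activities with four dNTPs, then use three at 200 µM each, since low concentrations can conceal the difference. Several-hundredfold excess primer-template keeps stalled strands from getting second attempts. After sampling at one-minute intervals for four minutes at 37 °C, she calculates 100 × completed / (completed + stopped), disregarding unextended primer. She averages stable percentages, provided products increase and much primer is left.

Question 3. What must her pilot establish?

Answer. It must show which template actually separates her enzymes. The human pattern rests on limited evidence, is not seen consistently across laboratories and may differ in mouse. She should test all four bases and choose one where exonuclease-dead bypass reproducibly exceeds wild-type bypass.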